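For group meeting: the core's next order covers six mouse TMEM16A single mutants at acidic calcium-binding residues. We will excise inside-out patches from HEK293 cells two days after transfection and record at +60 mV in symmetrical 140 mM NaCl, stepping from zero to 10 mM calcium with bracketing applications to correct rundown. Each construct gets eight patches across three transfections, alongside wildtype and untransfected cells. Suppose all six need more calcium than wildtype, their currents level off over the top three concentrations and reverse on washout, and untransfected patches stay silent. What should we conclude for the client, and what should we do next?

All six mutants need more calcium, but could we get that result from channels with normal sensitivity? Rundown could distort an ascending series and flatten its top, although our bracketing applications correct for that. Poor expression would shrink the currents without moving the midpoint of a curve normalized within each patch. At 10 mM calcium we might worry about an endogenous conductance or a deteriorating seal, yet untransfected patches stay silent and the currents disappear on washout.

The plateau matters because without it our midpoints would be extrapolations. Calcium block could offset rising activation and imitate saturation, but a balance holding across three concentrations in all six constructs seems unlikely. If we add calcium as its chloride salt, the top solution shifts the chloride reversal potential by only about 3 mV, a small change in driving force at +60 mV. With eight patches across three transfections, we can be fairly confident that the shifts are real.

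What we cannot separate is weaker binding from a channel that binds calcium normally but opens less readily. Either raises the concentration needed for half activation. The positions of these residues make weaker binding the natural explanation, though calcium binding and opening are tightly coupled in TMEM16A, and both could change. That limits our wording without undermining the measurement.

We should tell the client that all six mutants form calcium-activated channels with reduced apparent calcium sensitivity at +60 mV, consistent with these residues contributing to calcium binding. Next we fit each corrected patch, report EC50 values, Hill slopes and fold shifts from wildtype with confidence intervals, and deliver the order without further recordings.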